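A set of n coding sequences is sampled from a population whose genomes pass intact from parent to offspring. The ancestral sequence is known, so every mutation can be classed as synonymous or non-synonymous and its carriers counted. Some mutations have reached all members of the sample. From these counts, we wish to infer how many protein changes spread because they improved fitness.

Suppose synonymous changes are neutral, and r non-adaptive replacements fix per synonymous substitution. Non-synonymous divergence is then kA = a + r × kS. Estimating r from non-synonymous and synonymous polymorphisms as R = PA/(PS + 1) gives a = kA − R × kS. Underestimating r by 0.05 thus adds 0.05 × kS false adaptations.

Under complete linkage, r includes weakly deleterious mutations swept to fixation. Selection ordinarily keeps these rare, but sweeps lift them to high frequency, so a 15–75% window underrepresents them.

Their supply appears as D1 = R(low) − R(medium), with classes divided at 15% and 75%. When D1 is clearly positive and a positive mid-window estimate supports sweeps, R should therefore cover all unfixed frequencies from 15%.

Other processes also populate the high class. To detect them, let W be the class mean of i × (variants with i carriers), counting zeros. Define D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all).

Negative D2, positive D3 and negligible D1 imply competing beneficial mutations, which inflate R, so retain 15–75%. Strongly negative D2 with non-positive D3 implies background selection, where either window can underestimate heavily.

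These signatures have only simulation support, so calculate both windows to see how much the choice matters.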